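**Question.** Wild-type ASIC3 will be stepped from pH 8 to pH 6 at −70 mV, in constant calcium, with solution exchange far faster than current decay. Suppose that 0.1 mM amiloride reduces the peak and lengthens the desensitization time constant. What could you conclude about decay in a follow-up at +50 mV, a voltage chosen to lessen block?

**Model answer.** Slow perfusion could distort kinetics, but the stated exchange speed excludes that.

The follow-up uses one change to remove one action, which risks removing others that depend on the same site. Mutating HIV integrase's RNA-binding surface, for example, also abolishes its hold on a host protein.

Such a double loss requires both actions to be sensitive to the change. Amiloride's shift of steady-state desensitization is sensitive, nearly vanishing at positive voltage, possibly because the drug is expelled from the pore. This question, however, concerns the desensitization time constant, and amiloride's lengthening of it is known to be voltage-independent in ASIC3.

The ordinary extrapolation therefore holds. Expect less block but similar slowing at +50 mV, and run the follow-up as planned, comparing decay with and without drug.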